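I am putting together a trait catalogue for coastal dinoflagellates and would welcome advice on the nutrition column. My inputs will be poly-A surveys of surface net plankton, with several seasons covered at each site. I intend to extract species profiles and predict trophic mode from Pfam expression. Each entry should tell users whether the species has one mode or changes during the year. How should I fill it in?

Give every species two sets of calls, from two binning databases that both contain it. In North Sea net plankton, EukProt and extended PhyloDB disagree about Noctiluca for a season and about Tripos for less time. A catalogue based on either alone could record a switch, or its absence, that the other contradicts. Your other species and sites need checking too.

Hold the reads, assembly, identity cutoff and classifier fixed, and change only the reference. Compare calls in the samples where both bins can be classified.

Then add a column for conflicts with known biology or with summed photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy expression. Two references can agree on a wrong answer. These sums also rest on the bins, so do not use them to select a favourite database.

Label matching calls "stable across these two databases", noting any conflicts. Where calls differ, print both and write "unresolved". Reserve "predicted seasonal switch" for species that switch under both references with pathway expression to match.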